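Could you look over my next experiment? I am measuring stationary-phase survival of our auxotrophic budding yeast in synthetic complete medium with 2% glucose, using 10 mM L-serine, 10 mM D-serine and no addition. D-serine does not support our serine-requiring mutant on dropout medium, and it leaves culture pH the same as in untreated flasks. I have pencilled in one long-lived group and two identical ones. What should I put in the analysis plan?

Plan for three distinct curves, with L-serine longest-lived, D-serine intermediate and untreated shortest. Your checks exclude nutritional replacement and a pH shift, yet D-serine can extend lifespan at 10 mM without either. How it acts is unknown.

Compare each isomer's mean lifespan with untreated, then compare the isomers, giving confidence intervals throughout. Add matched 5, 20 and 30 mM groups and judge stereospecificity separately at each. Expect D-serine to match untreated only at 5 mM. This expectation comes from just one strain and medium, so let the series confirm it for yours.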